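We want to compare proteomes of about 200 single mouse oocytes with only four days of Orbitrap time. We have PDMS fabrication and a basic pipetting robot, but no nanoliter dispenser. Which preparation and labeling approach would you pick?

I would use a one-pot preparation in low-binding 384-well plates with TMTpro 18-plex. At roughly 25 ng of protein each, oocytes tolerate microliter volumes, so PDMS adds little.

Wash off medium protein and cumulus cells, then hand-pick into 1 µL of 100 mM TEAB with 0.1% DDM. Heat, digest with 10 ng trypsin, label, quench, pool and desalt. Seal tightly against evaporation.

Fifteen randomized oocytes, a pooled reference and blanks per plex give 14 plexes, with no carrier needed. Two-hour runs take under two days including overhead. Pilot one plex first.

Label-free DIA is better if you have an Astral, where 60 to 80 samples per day fits your window and avoids ratio compression.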